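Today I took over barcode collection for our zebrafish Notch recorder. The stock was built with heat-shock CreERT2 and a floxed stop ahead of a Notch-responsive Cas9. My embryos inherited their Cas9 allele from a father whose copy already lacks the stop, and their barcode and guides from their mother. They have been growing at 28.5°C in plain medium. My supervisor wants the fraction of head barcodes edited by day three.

Most people would simply collect the heads, amplify the barcode and sequence it. Is there any reason for me to do more? If the stop were still present, I would need induction, and a few heat shocks would probably leave most cells locked. That is when many short thermocycler pulses in 4-OHT pay off. But this allele came through the germline already excised, so every cell in a carrier is unlocked and CreERT2 has nothing to remove. I'll identify carriers, sequence their heads on day three and report the edited fraction as usual.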